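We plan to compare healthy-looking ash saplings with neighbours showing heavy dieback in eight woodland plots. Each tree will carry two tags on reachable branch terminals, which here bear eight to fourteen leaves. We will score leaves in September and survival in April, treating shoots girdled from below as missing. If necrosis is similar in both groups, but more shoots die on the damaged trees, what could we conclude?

Reachable shoots on such different trees raise the question of whether you are measuring the same thing in both groups. If one group supplies a different class of material, that class's behaviour can hide a real gap. In ash, damaged saplings often offer collar sprouts with over 20 leaves, whose low necrosis can make their hosts look deceptively well.

For that to explain your matching leaf scores, such shoots would have to be among those tagged. Yours are all branch terminals with fourteen leaves at most, and similar necrosis with unequal mortality is the expected pattern for these.

Fit the usual binomial models, allowing for tree and plot. If the intervals support the pattern, conclude that ordinary shoots on damaged saplings are more likely to die despite comparable leaf symptoms.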